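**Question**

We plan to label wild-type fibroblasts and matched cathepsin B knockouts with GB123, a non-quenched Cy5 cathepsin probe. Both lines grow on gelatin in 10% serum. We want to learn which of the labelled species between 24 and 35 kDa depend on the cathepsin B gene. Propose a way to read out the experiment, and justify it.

**Model answer**

A probe can attach through parts other than its recognition chemistry, so its signal may overstate its target. Cultured mast cells, for instance, take up antibodies of any specificity, probably through their granules, and get assigned to the wrong lineage. Such binding misleads when it overlaps the signal being interpreted.

It will probably occur here. Non-quenched Cy5 cathepsin probes label serum albumin without their warhead, and the signal survives SDS-PAGE. The band is strong even with the inactive amide, though weak with a quenched probe.

However, albumin runs near 66 kDa, far above the range in question, and cannot decide which smaller bands the knockout loses.

Use the ordinary method. Label both lines with 1 µM GB123 for four hours, resolve equal protein in adjacent SDS-PAGE lanes, and scan for Cy5. Assign the 24–35 kDa bands missing from the knockout as dependent on cathepsin B.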